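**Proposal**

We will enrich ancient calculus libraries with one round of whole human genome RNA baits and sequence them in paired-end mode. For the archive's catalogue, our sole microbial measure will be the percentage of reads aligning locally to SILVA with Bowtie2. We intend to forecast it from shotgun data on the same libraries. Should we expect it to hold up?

**Review**

Carrying a shotgun figure across an enrichment step invites caution, because processing can spare one measure of yield and reduce another. In calculus, this capture can halve the fraction of apparent 16S reads that go on to receive an OTU assignment, for unknown reasons, although phylum profiles stay similar.

That loss can affect a result only if the result depends on assignment. The catalogue entry is calculated at alignment, before any OTUs are picked, and the proportion aligning does not fall with this capture. Even a halved assignment rate would leave the reported percentage untouched. Expect it to hold up, use the shotgun forecast, and sequence as proposed.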